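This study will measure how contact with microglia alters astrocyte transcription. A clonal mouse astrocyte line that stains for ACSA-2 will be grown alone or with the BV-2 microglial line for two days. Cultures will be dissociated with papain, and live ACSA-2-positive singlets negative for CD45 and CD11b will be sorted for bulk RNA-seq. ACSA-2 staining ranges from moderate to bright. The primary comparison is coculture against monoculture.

In adult brain preparations, ACSA-2-intermediate events bring neuronal and endothelial RNA through viability and lineage gates, which justifies collecting only the brightest population. These cultures consist of two defined lines, so there are no neurons or vessels to supply that material. We will therefore set the usual threshold from the fluorescence-minus-one control and collect all positive events that pass the other gates. A stricter cutoff would needlessly discard astrocytes and might select a subset. We will check microglial markers for carryover and test differential expression with culture batch as a covariate.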